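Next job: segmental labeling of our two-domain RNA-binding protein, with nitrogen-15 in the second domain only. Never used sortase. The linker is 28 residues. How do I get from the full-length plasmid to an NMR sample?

You'll express the domains separately and ligate them within the linker. Allow about a month.

1. Choose a junction in a poorly conserved stretch, at least five residues from either domain. A run of aspartates and glutamates right before the sortase motif can slow ligation even in a flexible linker, so if you have one, move the junction or put a glycine between the run and the motif. Linkers can contact RNA, so first test binding with the motif and any spacer substituted into the full-length protein.
2. Clone domain one followed by the motif, a glycine and a His tag. Clone domain two behind His-SUMO so that cleavage exposes one to three glycines. Preserve the overall linker length.
3. Grow domain one in LB and domain two in 1 to 2 L of M9 with 1 g/L nitrogen-15 ammonium chloride. Purify with a 1 M NaCl wash to strip RNA, then cleave and remove SUMO.
4. Pilot 50 µM domain two, 150 µM domain one and 5 µM His-tagged pentamutant sortase in Tris-buffered saline, pH 7.5, with 10 mM calcium chloride. Follow it by gel from 15 minutes to overnight at room temperature.
5. Scale up in a centrifugal concentrator, spinning and topping up to remove the released peptide, which otherwise reverses the reaction.
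6. Pass over nickel resin and purify the flow-through by ion exchange or gel filtration.
7. Aim for 300 µL at 100 to 200 µM in a Shigemi tube with 5 to 10% heavy water, and compare the HSQC with isolated domain two.

If the motif disrupts binding, a split intein can leave a smaller scar.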